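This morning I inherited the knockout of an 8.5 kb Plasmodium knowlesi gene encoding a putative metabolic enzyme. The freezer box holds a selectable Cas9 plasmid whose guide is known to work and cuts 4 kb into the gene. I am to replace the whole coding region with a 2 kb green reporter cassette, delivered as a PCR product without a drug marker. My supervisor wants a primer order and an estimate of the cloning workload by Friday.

My arms will sit 4 and 4.5 kb from the break. My first thought is to add a guide, but that habit comes from cells that readily rejoin broken ends. These parasites mostly repair from the donor or die, which is probably why distance costs so little among survivors. Both gaps are under 5 kb, so one guide should do.

The decision that counts is arm length. With 400 bp I might be picking through twenty clones, whereas 800 bp should make about every second parasite edited. I will take 800 bp on each side and attach the arms in turn with nested primers. That makes 3.6 kb, comfortably below the roughly 6 kb practical limit.

I will quote two to three weeks for recovery and ten clones, each checked for both junctions and loss of the gene. That is provisional, because the evidence is narrow. The recovered green fraction, p, will set the real minimum through ln(0.05)/ln(1 − p). If green parasites dwindle with passage, the knockout may grow slowly, and I should clone promptly.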